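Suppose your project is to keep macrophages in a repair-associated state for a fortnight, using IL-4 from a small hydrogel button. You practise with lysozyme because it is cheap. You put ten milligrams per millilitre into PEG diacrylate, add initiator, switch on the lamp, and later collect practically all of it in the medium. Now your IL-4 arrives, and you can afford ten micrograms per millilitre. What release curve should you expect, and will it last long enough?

Most of you are worried that it will come out too fast. In fact, you may see next to nothing. The radicals that build your gel probably also spoil or trap a little protein. With lysozyme you had plenty to spare. Now you have a thousandth as much.

So change the order. Cure the button empty, wash it for five days, sterilise it and rinse it. Only then give it IL-4, at two micrograms per millilitre, in five times the volume you cast, for a day at 37 degrees.

How do you make that last? IL-4 is positive, so make the network negative by including five percent sulfopropyl acrylate, as the potassium salt, with your ten percent PEGDA. That buys you weeks of useful output.

Assay the leftover bath to estimate what went in, measure every medium change, and check that late samples still stimulate cells. We only have good grounds for this with IL-4 in vitro, and an acidic protein probably won't be held. Always rehearse with your actual protein at its actual concentration.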